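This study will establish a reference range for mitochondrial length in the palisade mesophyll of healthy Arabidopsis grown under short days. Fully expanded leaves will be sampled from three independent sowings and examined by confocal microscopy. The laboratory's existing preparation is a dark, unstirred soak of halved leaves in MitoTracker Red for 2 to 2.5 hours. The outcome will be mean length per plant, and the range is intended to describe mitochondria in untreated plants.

**Primary measurement.** The reference range will come solely from unstained plants expressing SHMT-roGFP2. Each leaf will be mounted without soaking and imaged less than four minutes after cutting. Any additional genotype will receive the reporter by crossing or transformation before it is compared.

**Rationale.** Cut Arabidopsis leaves yield longer mitochondria after a two-hour MitoTracker Red soak than unstained reporter leaves yield. The existing preparation would thus shift the range upwards. Consistency across sowings will not be accepted as evidence of accuracy, because a bias common to all sowings leaves them consistent. The contributions of dye and submersion have yet to be separated, and the primary measurement involves neither.

**Assessment of staining.** To decide whether a dye protocol may be used in later work, matched reporter plants from each sowing will be allocated to fresh mounting, staining, or an identical soak lacking dye. Lengths will be read from the dye channel in stained leaves and from the reporter channel in both other groups. The analyst will be blind to allocation.

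**Acceptance rule.** The largest tolerable difference in length will be recorded before imaging. With the plant as the unit of replication, we will calculate the stained mean minus the fresh mean and its confidence interval. The protocol will pass only if the whole interval lies within that tolerance on either side of zero. A nonsignificant difference alone will not qualify. Nor will similarity between stained and dye-free soaked leaves, which could be equally elongated.

**Action on failure.** If the dye-free soak raises length, we will try shortening or aerating it. If length rises only with staining, we will try a reduced dose. Each revised protocol must pass a new three-group comparison.

**Reporting.** Stained lengths will be tabulated separately, and the published range will be calculated from the freshly mounted plants.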